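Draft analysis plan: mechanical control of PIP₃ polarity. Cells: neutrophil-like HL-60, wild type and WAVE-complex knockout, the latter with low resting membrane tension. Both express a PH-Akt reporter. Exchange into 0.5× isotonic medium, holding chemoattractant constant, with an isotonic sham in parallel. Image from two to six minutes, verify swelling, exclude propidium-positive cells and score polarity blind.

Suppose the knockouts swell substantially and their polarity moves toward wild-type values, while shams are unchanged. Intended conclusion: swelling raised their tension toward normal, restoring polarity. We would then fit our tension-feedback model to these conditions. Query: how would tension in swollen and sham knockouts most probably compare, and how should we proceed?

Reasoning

Swelling usually raises membrane tension by using up spare membrane, so the intended reading is tempting. The sham covers fluid exchange, constant chemoattractant removes a change in stimulus, and propidium exclusion and blind scoring make lysis and bias unlikely explanations. Volume recovery could blunt the effect, but swelling is verified. I would believe the polarity rescue.

What I haven't established is that volume reports tension in these knockouts. A wild-type cell spends membrane on actin-driven protrusions, so its surface is already fairly taut when water enters. A cell without WAVE lacks those lamellipodia, and its low resting tension suggests considerable slack. Even a 50 percent volume increase needs only about 30 percent more area for a sphere, and neutrophil-like cells store a lot of membrane in folds. The knockouts could therefore swell substantially without ever pulling their membrane tight.

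Could polarity then recover anyway? Hypotonic medium also dilutes the cytoplasm, lowers ionic strength and changes the pressure on the attachments between membrane and cortex. Cells lacking branched actin are prone to blebbing, and blebs could provide an alternative protrusion that organizes a PIP₃ front. That would give the same images with tension still low, and the isotonic sham would not distinguish the two explanations.

So I expect tension in swollen knockouts to remain close to that in sham knockouts, and below normal wild-type values, though results on whether swelling raises tension differ between labs. I am only moderately confident, since I don't know the size of their membrane reserve, but I would not fit the model with tension assumed to be restored. I would first measure tether forces in both genotypes, swollen and sham, within the same two to six minutes, recording blebs and pulling away from them because cortical attachment contributes to the force. Then I would fit to the measured values, treating rescue without a rise as evidence for another route to polarity.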